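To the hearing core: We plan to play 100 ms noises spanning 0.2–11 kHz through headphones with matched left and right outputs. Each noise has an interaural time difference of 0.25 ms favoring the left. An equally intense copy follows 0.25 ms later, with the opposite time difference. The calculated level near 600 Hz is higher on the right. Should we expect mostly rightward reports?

Headphone imbalance would be the first worry, but your outputs are matched.

You are letting one band speak for a broad sound. That can mislead when a signal interferes with its copy, because the stronger ear may change from band to band. Such alternating differences appear to exert little pull, and the leading sound wins, probably because listeners emphasize timing while each band's envelope rises.

That failure requires the bands to disagree, and yours cannot, because the delay D equals the interaural time difference T. At frequency f, the gain in the lag-side ear is 2|cos(πf(D−T))|, which here is 2 everywhere. The other ear's gain varies between 0 and 2, so the right ear is never the weaker one.

When level differences agree across the spectrum like this, they draw the image toward the lag. Run the stimulus as planned, and expect mostly rightward reports.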